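If an antibody blocks a human protein but not the mouse version in the same test, surely it is specific to humans? With the cell-death protein BAK, that can be wrong. Binding to the mouse version is slower, and the customary incubation on ice hides activity that warmth reveals.

Computer modellers face something similar when comparing real and simulated brain activity. Keep only the liveliest moments, and real navigation cells show the clearer pattern. Pick moments at random, and a simple simulation wins. The supposedly neutral test condition helps choose the winner.

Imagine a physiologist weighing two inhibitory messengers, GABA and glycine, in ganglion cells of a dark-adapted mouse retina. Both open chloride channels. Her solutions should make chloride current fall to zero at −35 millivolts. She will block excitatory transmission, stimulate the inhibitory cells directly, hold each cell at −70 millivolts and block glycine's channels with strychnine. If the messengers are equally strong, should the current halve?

She too has two contestants and one arena, which may flatter either. Voltage is her ice bucket. Each current dwindles as the cell approaches that current's zero point, so the messenger whose zero lies closer will seem weaker. Far more than half could vanish, leaving GABA wrongly dismissed.

In the brain's hearing circuits, GABA's zero can lie 10–15 millivolts below glycine's, and some 30 below the calculated value. No one knows why, and laboratories get differing results, so the retina needs its own test.

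She should measure each cell's responses from −105 to +15 millivolts, with and without strychnine, and confirm that a GABA blocker removes the remainder. After correcting voltage errors, she can plot the lost and surviving currents against voltage and compare their slopes, which measure how readily each set of channels conducts.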